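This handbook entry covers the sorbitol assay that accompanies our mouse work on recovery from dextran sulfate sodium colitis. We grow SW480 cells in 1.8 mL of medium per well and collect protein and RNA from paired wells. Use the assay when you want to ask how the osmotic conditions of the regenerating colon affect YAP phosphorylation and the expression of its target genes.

1. Use 0.1 M sorbitol, because colonic contents gain only around 100 mOsm/kg during early repair. This choice matters most. Mild stress reduces YAP phosphorylation, but the widely used 0.2 M or higher increases it and models the wrong response.

2. Add 200 µL of 1 M sorbitol prepared in medium. Give controls 200 µL of medium so that handling is identical.

3. Lyse at 20 minutes, since longer exposures may behave differently. Expect reduced phospho-S127 and phospho-S381 relative to total YAP. Never boost a weak signal with extra sorbitol, which can invert it.

4. Measure CTGF and CYR61 transcripts, because their increase confirms that YAP has become active.

5. Validate each cell line with 0, 0.05, 0.1, 0.2 and 0.4 M at fixed time and density. Experience in other labs is mixed and the threshold is uncertain, so the reversal needs checking here.

6. Include OXSR1 knockout and NLK knockdown when assigning a mechanism. Only OXSR1 loss should prevent the reduction, as NLK appears dispensable under mild stress.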